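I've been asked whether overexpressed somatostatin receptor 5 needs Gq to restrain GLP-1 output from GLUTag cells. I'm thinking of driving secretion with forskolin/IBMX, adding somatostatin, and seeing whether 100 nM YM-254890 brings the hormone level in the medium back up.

That rescue could be invisible, because YM itself cuts forskolin/IBMX-driven secretion in GLUTag cells, even at this dose. I'll drive release with 300 nM PMA, a phorbol ester whose response YM spares. PMA can blunt a receptor's effect, though, and might mask Gq signalling by activating protein kinase C. I therefore need PMA with and without somatostatin, each with and without YM, in control and transfected cells. I'll judge Gq dependence only once I see that YM leaves PMA alone and that somatostatin still clearly inhibits in vehicle.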